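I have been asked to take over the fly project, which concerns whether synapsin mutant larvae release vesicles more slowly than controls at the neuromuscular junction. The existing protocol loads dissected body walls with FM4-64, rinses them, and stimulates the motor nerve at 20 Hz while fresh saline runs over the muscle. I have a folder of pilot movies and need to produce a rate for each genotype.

What has to happen for a fusion to show up in my movies? The dye must leave before the membrane goes back inside. FM4-64 is slow to leave, and running saline only removes what has already dissolved. My measured rate is thus roughly the true rate multiplied by the fraction of dye lost per fusion. I could be low by half if half stays behind, and a genotype difference in retrieval could look like a difference in release. I need new recordings.

1. I will wash loaded preparations with a β-cyclodextrin scavenger, starting with 1 mM Advasep-7. Captisol would also do.
2. I will keep it flowing through the baseline and every train. This matters most, because each fusion exposes dye that the wash never reached. I will include a glutamate receptor blocker that works on fly muscle.
3. I will image a few minutes at rest and drop runs losing more than about 1.5% per minute. Applying that limit to individual boutons would select against dim ones.
4. I will finish with 100 seconds at 20 Hz, check that this reaches a plateau in larvae, subtract what remains, and normalize to baseline.
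5. I will compute k = −(dF/dt)/F in roughly 20-second windows, taking F at the start of each. Only a steady k justifies a single exponential.

The recipe comes from hippocampal cultures, and reports from other labs are mixed, so I must test it in both genotypes. I will run FM4-64 with and without scavenger, then FM2-10 with scavenger. FM2-10 comes off membranes about thirty times faster, so if it still destains faster, clearance needs more work. I will also measure the drop across a brief train, from rest to rest. Its fractional loss per second of stimulation should match the beginning of a long train.

The pilot movies stay out of the final comparison, since rates without scavenger are not comparable.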